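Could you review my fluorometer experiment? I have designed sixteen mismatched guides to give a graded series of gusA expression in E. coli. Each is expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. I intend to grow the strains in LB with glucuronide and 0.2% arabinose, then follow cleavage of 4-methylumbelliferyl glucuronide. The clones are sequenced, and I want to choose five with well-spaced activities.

Take the arabinose out of your growth medium. At 0.2%, it holds GusA down regardless of the guide, probably by catabolite repression, and would squeeze your series toward background. Normalizing to an arabinose-treated control cannot spread it out again. Basal expression from pBAD can supply enough dCas9 for a good guide to repress about 100-fold.

Before running the series, test a perfectly matched guide and a no-guide strain in selective LB with 1 mM p-nitrophenyl glucuronide and no added sugar. Also grow the no-guide strain without glucuronide. After three hours at 37°C, wash the cells, record OD600, permeabilize, and measure the linear fluorescence slope per OD unit.

Look for roughly 100-fold induction in the control, with the matched guide near the uninduced baseline. If you see both, measure all sixteen this way and divide the control rate by each guide's rate.

Leakage varies with plasmid, host, and medium. Should even matched guides perform poorly, increase arabinose from a trace. No dose is established as harmless, so confirm that each leaves the control rate intact.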